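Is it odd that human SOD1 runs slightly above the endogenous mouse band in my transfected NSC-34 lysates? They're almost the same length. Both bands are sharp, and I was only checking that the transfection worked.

No, that's what you should see. Human SOD1 normally runs a little above mouse SOD1 on SDS-PAGE, and the same doublet is familiar from human SOD1 transgenic mouse tissue. Although the proteins are almost identical in length, their sequences differ enough to affect charge and SDS binding, and therefore mobility. If your construct has a tag, that will add to the gap.

Two sharp bands are a good sign that the transfection worked. If you ran an untransfected or empty-vector lane, it should show only the lower one. If you didn't, just include one on your next gel, as there's no need to repeat this blot for it.

The separation is useful for the experiments that follow:

- The mouse band gives you a reference in every lane, so you can use the human-to-mouse ratio to check consistency between transfections. It isn't a true measure of fold overexpression, because your antibody may recognize the two species differently.
- A 15% gel usually separates the pair well enough to quantify them individually. Take a short exposure too, since a strong human band can saturate and spill into the mouse one.
- If you move on to mutants, some have their own mobility shifts. G85R, for example, runs faster than human wild type and can overlap the mouse band, in which case a human-specific antibody helps.

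The blot won't tell you what fraction of the cells took up the plasmid, so if you're planning a whole-well readout such as viability, estimate that once with a GFP cotransfection. Otherwise, you can carry on with the same conditions.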